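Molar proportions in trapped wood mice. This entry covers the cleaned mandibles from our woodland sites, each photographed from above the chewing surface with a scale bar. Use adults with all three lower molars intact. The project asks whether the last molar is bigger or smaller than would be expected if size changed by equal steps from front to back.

1. Record each crown's maximum length and width, and multiply for area. Width can change differently from length along the row, so the two size measures can give opposite verdicts.
2. Compute D = (M3 − 2M2 + M1)/M1 per mouse by both length and area, because neither is known to be superior.
3. Bootstrap a 95% interval for each mean on the same mice, so that different samples cannot explain a disagreement.
4. Report both directions. Write simply "larger" only if both intervals are above zero, or "smaller" if both are below, since anything else depends on the measure.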